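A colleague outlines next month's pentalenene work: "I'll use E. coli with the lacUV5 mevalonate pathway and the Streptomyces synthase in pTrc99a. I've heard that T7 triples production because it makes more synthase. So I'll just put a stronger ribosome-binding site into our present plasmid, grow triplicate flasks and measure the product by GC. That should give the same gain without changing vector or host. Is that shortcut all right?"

Build the full T7 system first, and treat the stronger ribosome-binding site as an optional extra arm. The roughly threefold gain is established for pBbE7a in a host with T7 polymerase. Too little synthase probably does hold trc back, but with epi-isozizaene synthase the T7 system also lifts early mevalonate enzymes five- to tenfold. If better precursor supply drives the gain, your edit could miss it.

Put the gene in pBbE7a, and use DH1(DE3) with the p15A lacUV5 pathway plasmid. Run unmodified pTrc99a in the same background. Grow in EZ rich with 10 g/L glucose at 37°C, induce at about OD600 0.6 with 0.5 mM IPTG, and harvest after 72 hours at 30°C under 20% decane.

To investigate the cause, compare promoters with matched backbones and ribosome-binding sites, measuring soluble synthase and pathway enzymes. More synthase and product with steady pathway enzymes points to a synthase limit, whereas a rise in those enzymes leaves both explanations open. For production, keep the T7 strain if it outperforms trc.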